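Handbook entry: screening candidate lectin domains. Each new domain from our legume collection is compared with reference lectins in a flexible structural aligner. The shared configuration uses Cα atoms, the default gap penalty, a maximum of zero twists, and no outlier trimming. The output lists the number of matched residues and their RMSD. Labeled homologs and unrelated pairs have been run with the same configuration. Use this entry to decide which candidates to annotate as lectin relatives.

The twist limit is zero, so each RMSD already comes from one rigid superposition. Refitting is needed when fragments move separately, because that makes unrelated domains fit well too. Nothing bends here.

1. Use the reported RMSD, since refitting would reproduce it.
2. Calculate s = RMSD − mN for N matches, because longer matches warrant more tolerance.
3. Choose m and a cutoff on labeled pairs to reject the most negatives at your required sensitivity.
4. Annotate candidates below the cutoff, since low scores favor homology.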